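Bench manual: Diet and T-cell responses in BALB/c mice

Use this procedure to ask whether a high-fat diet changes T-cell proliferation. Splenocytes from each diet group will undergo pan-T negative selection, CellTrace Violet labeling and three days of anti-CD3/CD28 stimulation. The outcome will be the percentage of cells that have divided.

In C57BL/6 mice, immature NK cells escape Miltenyi's Pan T Kit II because they lack its targets. Uninfected CD47 knockouts show more carryover and more NK1.1+ division in culture. That warrants checking here.

1. Stain both groups after isolation for viability, CD3, CD4, CD8, NKp46 and CD122, because BALB/c mice lack NK1.1.
2. Divide the desired T-cell input by the CD3+ fraction and plate that many live cells, since purity may differ.
3. Stain again at harvest and score NKp46-negative CD4+ and CD8+ cells, keeping any NK division out of the result.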